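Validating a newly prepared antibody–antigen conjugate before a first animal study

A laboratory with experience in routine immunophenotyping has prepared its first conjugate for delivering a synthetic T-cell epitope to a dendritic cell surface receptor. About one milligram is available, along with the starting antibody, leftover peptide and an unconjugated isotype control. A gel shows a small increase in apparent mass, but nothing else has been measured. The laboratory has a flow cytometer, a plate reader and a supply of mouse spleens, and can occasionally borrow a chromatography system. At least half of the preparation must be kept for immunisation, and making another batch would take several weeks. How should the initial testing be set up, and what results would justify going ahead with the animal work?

The key test is whether the conjugate delivers its epitope to T cells through the intended receptor. Reserve 600 µg, then test the remainder in this order.

- Remove free peptide from the whole batch by desalting or dialysis, unless already done, because it can mimic successful delivery. Remeasure the concentration.
- Run about 50 µg on analytical size exclusion beside the starting antibody. Outsourced mass spectrometry on another 25 µg can estimate peptide loading.
- Titrate conjugate, starting antibody and isotype on Fc-blocked splenocytes at 0.01–10 µg/mL, using a fluorescent secondary before adding lineage antibodies. Compare receptor-positive and receptor-negative cells, since a coupled minimal epitope can itself bind dendritic cells, even on ice, which your unconjugated isotype won't reveal. Yours may not, but if only the conjugate stains negative cells, add 15 µM free peptide 15 minutes before a subsaturating dose. Reduced staining implicates the peptide.
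- Pulse enriched dendritic cells with titrated conjugate, wash, and add epitope-specific T cells. Read proliferation at three days, or overnight IL-2 from a hybridoma. Compare equimolar peptide, antibody mixed with peptide, and conjugate plus excess starting antibody.
- Measure endotoxin, which can act as an unintended adjuvant.

Reasonable criteria for proceeding are at least 90–95% monomer, binding within about threefold of the parent with similar selectivity, endotoxin below about 1 EU/mg, and presentation that receptor blockade reduces. A minimal peptide loads MHC directly, so the conjugate need not outperform it.

Aggregates can be removed by size exclusion, whereas lost binding usually means remaking with lighter modification. For substantial peptide-mediated binding, consider a longer peptide or genetic antigen fusion. If specific T cells are unavailable, passing the other checks supports a small immunogenicity pilot, ideally including a similarly loaded isotype–peptide conjugate.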